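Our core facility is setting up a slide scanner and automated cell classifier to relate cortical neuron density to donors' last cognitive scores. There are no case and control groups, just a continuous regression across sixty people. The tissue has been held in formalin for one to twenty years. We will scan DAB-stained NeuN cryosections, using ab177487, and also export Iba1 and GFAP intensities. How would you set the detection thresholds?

Settle the stain before the thresholds, because a classifier cannot count nuclei that never took up label. Your antibody is adequate around one year of fixation but may leave cortex almost empty from five onward.

1. Select by performance on your longest-fixed tissue, without relying on clonality. Begin with mouse monoclonal Abcam ab104224, which can still reveal neurons at twenty years. Use 1:5,000 for 18 hours at room temperature, following 20 minutes of pH 6.0 citrate retrieval in a boiling water bath.
2. Choose one development time that suits both ends of the fixation range. Check any empty areas against adjacent Nissl sections.
3. Lock the scanner settings, then validate thresholds against manual counts in both old and recent material.
4. Average fields per donor and include fixation years in each regression on cognitive score.
5. Avoid a shared normalization factor. NeuN, Iba1 and Nissl tend to lose intensity, whereas GFAP may gain it.

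Support for these patterns is narrow, and other laboratories do not always see them. Plot each readout against fixation years to learn how your collection behaves.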